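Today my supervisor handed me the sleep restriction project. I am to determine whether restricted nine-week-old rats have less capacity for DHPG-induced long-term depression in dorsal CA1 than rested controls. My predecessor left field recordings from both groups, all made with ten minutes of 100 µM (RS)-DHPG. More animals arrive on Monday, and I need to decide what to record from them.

Capacity means the top of the concentration curve, and these files sit about halfway up, since the dorsal EC50 is near 120 µM. Less depression there could simply mean lower sensitivity, and more recordings at that concentration would not settle it. I will treat slices from both groups with 1 mM, and others with 3 mM, measuring depression 40 minutes later. Evidence for the plateau's position is sparse, and sleep loss might move it. I will compare capacities only once those two concentrations agree within each group.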